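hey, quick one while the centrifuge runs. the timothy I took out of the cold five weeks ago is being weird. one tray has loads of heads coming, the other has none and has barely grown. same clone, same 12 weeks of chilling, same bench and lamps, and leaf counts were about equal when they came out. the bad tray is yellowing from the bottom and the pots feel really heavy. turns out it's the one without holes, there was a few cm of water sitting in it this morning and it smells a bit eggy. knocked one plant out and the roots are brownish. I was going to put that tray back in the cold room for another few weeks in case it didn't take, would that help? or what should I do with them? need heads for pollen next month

No, don't put them back in the cold. They're waterlogged: the eggy smell means the compost has run out of oxygen, and the roots are dying. The good tray shows the chilling was enough.

Today I'd do this:

- Tip out the water, switch to a tray with holes and stand the pots on newspaper to wick them.
- Check the roots and crowns. Trim off mushy roots and repot into fresh, just moist compost with about a third perlite. Bin any with soft, brown crowns.
- Keep them at about 15 to 18 °C with the same long days, a bit further from the lamps for a few days, and apart from the good tray in case of root rot.
- Water only when the pots feel light, and give half-strength feed once growth restarts.

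You should see new white roots in one to two weeks. Split a couple of the biggest shoots then: a tiny head inside means they may still flower, though probably late.

For next month, count on the good tray, since it's the same clone. It could shed within two or three weeks, so if that's too early, move some pots to 10 to 12 °C under long days to slow them. Collect pollen early in the morning and use it straight away, as it doesn't keep.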